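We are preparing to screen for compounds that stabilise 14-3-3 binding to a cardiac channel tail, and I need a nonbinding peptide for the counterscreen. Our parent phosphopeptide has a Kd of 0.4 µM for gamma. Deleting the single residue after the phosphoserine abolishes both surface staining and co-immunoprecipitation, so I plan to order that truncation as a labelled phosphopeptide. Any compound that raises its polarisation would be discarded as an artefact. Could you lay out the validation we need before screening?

The usual approach is to adopt a mutant that fails in cells as the nonbinding control, but cellular failure mixes weak binding with poor phosphorylation. Occupancy is roughly f × P/(Kd + P), where f is the phosphorylated fraction and P is the concentration of excess 14-3-3. Your deletion can lower f as well as raise Kd. Synthesis restores f to one, so your control may bind, and you could discard real stabilisers.

1. Scale from the parent before ordering. Multiplying 0.4 µM by 3 to 25 predicts about 1 to 10 µM, which is far too tight for a nonbinding control. This range rests on few tails, so check it directly.

2. Titrate 10 nM of each labelled phosphopeptide with gamma from 1 nM to 100 µM, alongside unphosphorylated peptide. Fit signal = baseline + amplitude × P/(Kd + P), then add points near the Kd. Testing sigma alone could miss binding.

3. Measure phosphorylation separately. Compare both tails in a short kinase reaction, since long incubations hide rate differences. Estimate f in cells on phosphate-affinity gels, with phosphatase-treated and serine-to-alanine controls.

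4. If there is a neighbouring phosphosite, compare singly and doubly phosphorylated peptides. A phosphate immediately upstream can push Kd to hundreds of micromolar, so screen with defined synthetic material.

5. Measure a related, weakly binding but functional native tail by the same method. If your truncation binds at least as tightly, affinity alone cannot explain its trafficking defect. Examine phosphorylation and COPI retrieval, which the phosphate itself can block.

6. Use the unphosphorylated parent for the counterscreen, once you have confirmed that it stays at baseline at your screening concentration of gamma. If the truncated phosphopeptide binds, keep it as a secondary test of whether each hit needs the final residue.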